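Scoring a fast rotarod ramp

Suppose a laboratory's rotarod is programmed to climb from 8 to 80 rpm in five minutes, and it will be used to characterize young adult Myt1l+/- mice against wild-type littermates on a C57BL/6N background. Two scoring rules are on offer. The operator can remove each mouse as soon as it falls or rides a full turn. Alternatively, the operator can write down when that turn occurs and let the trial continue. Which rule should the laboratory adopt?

A mouse's time to fall is the sum of two intervals, one before its first passive rotation and one after. In this line, the genotype difference lies mainly in the later interval, on the fast ramp just as at 4–40 rpm. Heterozygotes drop earlier and complete fewer turns, although their time to first rotation is not detectably different. Removing them at that rotation would miss the phenotype. Fall times alone would reveal it, but would encourage an unsupported claim of incoordination.

The second rule preserves both intervals. Enter the time of the first complete rotation, keep the clock going until a fall or 300 seconds, and enter the final time and number of turns. Where there is no rotation, mark the trial and let its final time serve for both endpoints. Compare genotypes on each, calling the early interval unaffected only if its confidence interval rules out a meaningful deficit. Explaining a late gap takes further work on body weight, grip and beam walking.

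The laboratory should adopt the second rule.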